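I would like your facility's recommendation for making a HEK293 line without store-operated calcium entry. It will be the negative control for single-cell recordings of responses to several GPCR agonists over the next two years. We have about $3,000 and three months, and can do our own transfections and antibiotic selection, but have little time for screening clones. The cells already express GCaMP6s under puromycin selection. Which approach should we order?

We recommend a pooled STIM1/STIM2 double knockout, made with Cas9 protein and synthetic guides in your GCaMP6s cells. It needs no new marker or clone screening, and should fit your budget and schedule. Target both genes, because STIM2 can support entry alone.

1. Order Cas9 and two or three modified guides per gene against an early shared coding exon, allowing roughly $1,000 to $1,500.
2. Deliver the complexes together, preferably by electroporation, keeping a mock-treated pool as your matched control.
3. Sequence both targets after a week, and repeat the editing if either is below about 90% knockout.
4. Confirm by western blot and by imaging a few hundred cells during 2 mM calcium add-back after 1 µM thapsigargin. Check that each agonist still releases stored calcium. A flat add-back can hide enough entry to sustain spiking, so also compare agonist responses with and without 5 µM gadolinium in saline without phosphate or bicarbonate. Spiking should run down equally fast in both.
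5. Freeze about 20 vials by week eight and thaw afresh every two months, since unedited cells may take over.

Expect a few cells to retain entry. Ending recordings with thapsigargin and add-back identifies those with substantial influx.

If every cell must be negative, have the pool single-cell sorted and test about a dozen clones. Alternatively, request a published ORAI1/2/3 triple knockout and its parent, which preserves STIM but means reintroducing GCaMP6s. We would avoid stable dominant-negative ORAI1, because expression can drift and residual entry may sustain oscillations even when the block looks complete.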